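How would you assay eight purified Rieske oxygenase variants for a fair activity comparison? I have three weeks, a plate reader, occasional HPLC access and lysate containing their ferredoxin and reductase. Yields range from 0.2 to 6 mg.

I'd compare initial product formation by HPLC, since lysate background and uncoupling make NADH readings misleading.

1. In week one, pool and freeze the lysate in aliquots. Normalize variants by Rieske absorbance, and use your most plentiful one to find a lysate dose where rate is proportional to oxygenase.
2. In week two, run 100 µL reactions with about 0.5 µM oxygenase, 0.5 mM NADH, 50 µM fresh ferrous iron and saturating substrate. Quench at 2, 5 and 10 minutes with equal volumes of methanol, spin and freeze. Repeat on three days with wild type and lysate-only controls, using under 50 µg per variant.
3. In week three, batch the HPLC runs and repeat outliers. Check weak variants for proportionality at half and twice the oxygenase dose, since too much may lower the rate, probably by tying up scarce ferredoxin.

If your product absorbs distinctively or fluoresces, use the plate reader and confirm by HPLC.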